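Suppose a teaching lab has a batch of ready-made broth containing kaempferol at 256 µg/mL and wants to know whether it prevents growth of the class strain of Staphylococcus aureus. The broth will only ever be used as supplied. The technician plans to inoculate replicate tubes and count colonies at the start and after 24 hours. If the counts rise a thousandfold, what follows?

Colony counts reflect living cells, so the final count divided by the starting count measures net growth at the tested dose.

Trouble arises when that result is extended to lower doses. In a reference S. aureus strain, kaempferol cultures turn turbid again at two to four times the minimum inhibitory concentration. Labs' results differ, so claims about other doses need checking by dilution series.

Here only 256 µg/mL will be used, and compound particles cannot form colonies. A ratio of 1,000 therefore settles the question. Report that the broth as supplied does not prevent this strain's growth.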